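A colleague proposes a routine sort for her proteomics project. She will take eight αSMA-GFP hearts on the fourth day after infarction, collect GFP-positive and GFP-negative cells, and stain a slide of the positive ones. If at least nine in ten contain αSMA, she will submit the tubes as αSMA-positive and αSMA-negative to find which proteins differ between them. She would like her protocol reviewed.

Checking the positive cells is the usual first move, and it will show that most contain αSMA. It cannot show how many were missed. At day 4 in these hearts, about four in five αSMA-positive cells have no GFP, so her second tube would hold most of them. She should sacrifice the early time point and sort on day 10, when reporter and protein closely match both ways. She should also stain a slide from the negative tube, expect little αSMA, and submit the day 10 pair once she sees that.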